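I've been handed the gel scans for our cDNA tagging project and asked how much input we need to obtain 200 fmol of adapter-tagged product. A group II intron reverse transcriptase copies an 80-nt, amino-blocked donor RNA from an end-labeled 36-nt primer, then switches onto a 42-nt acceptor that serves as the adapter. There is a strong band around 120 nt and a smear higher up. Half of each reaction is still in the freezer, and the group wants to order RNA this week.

My input estimate will scale inversely with tagging efficiency, so I first need to know how much of that band carries adapter. Donor plus acceptor is 122 nt, but a jump into the middle of another donor gives about the same length. The amino block doesn't rule out entry there or at the end. Free primer starting at a donor's end would give 116 nt. I need sequences before I credit any of it.

First, I'll run the complete reaction beside no-acceptor and primer-plus-acceptor controls, inspecting the no-acceptor lane near both 120 and 160 nt. A native gel will show how well the primer anneals.

Next, I'll measure U, the 80-nt band plus its slightly longer companion from non-templated additions, omitting primer and partial copies. I'll divide everything longer into regions and record each intensity, I, without length normalization.

Then I'll excise and sequence every region, using amplification that doesn't depend on the acceptor. About 100 independent reads apiece should put fractions within ten percentage points or so.

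For each region, c is the fraction of reads starting with a correctly primed, full donor copy, and a is the fraction of all reads where such a copy proceeds into acceptor. I'll tolerate a few extra junction bases, usually A, and count each molecule once. I'll include acceptor reached after a second donor copy, and say so.

The tagged fraction is f = Σ(I × a) / [U + Σ(I × c)]. Under these conditions we need 200/f fmol of completed copies, with further input to cover incomplete copying and recovery losses. If all the long molecules completed the donor but only half carried adapter, trusting the scan would leave us with half our target.

This weighting hasn't been validated, and amplification can skew it, so I'll compare the inferred donor-derived signal with the no-acceptor lane. Competition for enzyme means agreement will only be rough. If the order can't wait, I'll call the gel efficiency an upper bound and the calculated input a minimum.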